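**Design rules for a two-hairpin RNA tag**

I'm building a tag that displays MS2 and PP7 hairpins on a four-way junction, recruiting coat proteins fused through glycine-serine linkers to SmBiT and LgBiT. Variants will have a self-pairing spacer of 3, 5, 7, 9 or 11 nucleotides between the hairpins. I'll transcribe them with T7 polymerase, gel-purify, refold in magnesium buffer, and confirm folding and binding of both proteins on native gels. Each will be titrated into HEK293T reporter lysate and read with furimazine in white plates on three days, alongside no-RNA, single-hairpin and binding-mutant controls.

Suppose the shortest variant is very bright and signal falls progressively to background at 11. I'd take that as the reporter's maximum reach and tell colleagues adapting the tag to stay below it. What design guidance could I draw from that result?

Reading the decline as a distance limit assumes that lengthening the spacer changes only the separation of the hairpins. Misfolding or lost protein binding could also dim the longer variants, but the native gels make gross failures unlikely. Excess RNA could distribute the two fusion proteins onto different molecules, but titration would reveal that. The single-hairpin and binding-mutant controls account for complementation that does not require both sites.

Geometry is harder to dismiss. A spacer that pairs forms a helix, and each added base pair contributes roughly 0.28 nm of length and 33 degrees of twist. If the eight extra nucleotides form four base pairs, the series adds only about 1 nm while rotating one hairpin by roughly 130 degrees. If they add eight pairs, the figures are about 2 nm and 260 degrees. Neither covers a full turn. A smooth fall to background could therefore mean that the proteins have turned away from each other, and a longer spacer might bring them back into alignment. All the listed controls would look normal in either case.

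The glycine-serine linkers could soften this dependence on orientation, but cannot be assumed to erase it. Coat protein dimers are bulky, so rotation can move their attachment points by several nanometres, more than the added length does. Indeed, complete loss of signal over such a small extension would be surprising for flexible tethers if axial distance were the only cause. Altered stacking at the junction could redirect the arms as well.

There is thus a substantial risk that eleven nucleotides marks an unfavourable orientation and would be wrongly passed on as a maximum reach. It is fairly certain that this series cannot distinguish the two. Colleagues can be told that three nucleotides worked best among those tested, with this junction and these linkers. Before any upper limit is stated, the one change is to extend the series through at least another full helical turn and see whether the signal returns.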